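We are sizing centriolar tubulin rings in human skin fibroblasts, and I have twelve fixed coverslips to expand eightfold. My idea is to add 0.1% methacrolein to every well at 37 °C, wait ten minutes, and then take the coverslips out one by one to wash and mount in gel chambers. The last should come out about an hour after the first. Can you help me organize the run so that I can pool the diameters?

Stop every coverslip's exposure at 7–10 minutes. Stagger the additions, drain each well on time, and wash twice in PBS for five minutes each before mounting anything. Longer contact with methacrolein limits how far centrioles expand, taking roughly 15% off their width by 20 minutes and more thereafter. Your queue would make later samples look smaller despite normal gel swelling.

Evidence for the exact window is sparse. Before pooling, divide the mean width of about 20 end-on rings by an independently known native width for that stain, and confirm that it matches your gel's expansion.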